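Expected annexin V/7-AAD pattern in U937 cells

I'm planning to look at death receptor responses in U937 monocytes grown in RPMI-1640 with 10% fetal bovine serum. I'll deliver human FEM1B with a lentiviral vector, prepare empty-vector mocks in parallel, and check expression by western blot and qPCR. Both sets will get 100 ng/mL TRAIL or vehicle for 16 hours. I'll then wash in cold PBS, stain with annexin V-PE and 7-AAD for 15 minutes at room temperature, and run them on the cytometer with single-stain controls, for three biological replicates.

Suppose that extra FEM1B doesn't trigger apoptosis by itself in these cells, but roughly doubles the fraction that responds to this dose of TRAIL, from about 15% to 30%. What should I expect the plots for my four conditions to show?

The straightforward expectation is two nearly identical vehicle plots and two TRAIL plots with apoptotic populations of different sizes. With annexin V-PE on the x-axis and 7-AAD on the y-axis, live cells sit lower left, early apoptotic cells lower right, and late apoptotic cells upper right.

Could lentiviral transduction stress the cells enough to blur that pattern? It would have to cause heavy background death or affect one set much more than the other. Your mocks undergo the same procedure, each set has its own vehicle baseline, and you are supposing that FEM1B alone causes no apoptosis. A few percent of shared background won't hide a 15-point difference, so the expected pattern holds.

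Mock cells with vehicle should form one dense lower-left cluster, with roughly 5% annexin-positive cells, as is typical of a healthy culture. FEM1B cells with vehicle should look the same.

Mock cells with TRAIL should show about 15% of cells moving into the two right-hand quadrants, leaving roughly 80–85% live, depending on whether your figure includes background. FEM1B cells with TRAIL should show about 30% moving there, leaving roughly 65–70% live.

At 16 hours, both TRAIL plots should contain early and late apoptotic cells, forming an arc that runs rightward and then upward, with few events in the upper left. Add the two right-hand quadrants when comparing them: FEM1B will put about twice as many responding cells along the same arc.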